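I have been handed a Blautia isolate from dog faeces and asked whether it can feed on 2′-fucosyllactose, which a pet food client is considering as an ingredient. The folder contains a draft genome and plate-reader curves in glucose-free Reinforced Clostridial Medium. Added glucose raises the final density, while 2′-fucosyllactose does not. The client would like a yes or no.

My first instinct is to answer no, since glucose worked. But this base can hide consumption that appears in yeast-Casitone medium. The evidence comes from one Clostridium species, so I must test whether it applies to Blautia.

I'll run both media for 48 hours with no-sugar and uninoculated controls, then examine leftover substrate by thin-layer chromatography. Depletion with increased growth or acids in either means yes.

Before ordering other broths, I'll search the genome. A GH95 fucosidase would implicate the medium mainly if it has a secretion signal or comes with a fucosyllactose transporter.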